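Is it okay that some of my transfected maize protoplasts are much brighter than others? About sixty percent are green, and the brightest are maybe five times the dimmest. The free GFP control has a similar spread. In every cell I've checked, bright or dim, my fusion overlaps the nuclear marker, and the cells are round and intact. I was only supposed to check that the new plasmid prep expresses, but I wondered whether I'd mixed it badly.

Yes, that's normal, and nothing here suggests that you mixed it badly. Individual protoplasts take up very different amounts of plasmid and differ in size and metabolic activity, so a fivefold spread is modest. Sixty percent is also a good transfection rate for maize.

Your controls and observations agree. Free GFP varies just as much, so the spread isn't peculiar to your fusion or the new prep. The fusion is nuclear in both dim and bright cells, so expression level isn't changing its location over this range, and round, intact cells suggest that you handled them well.

The prep has passed, and you don't need to repeat the transfection. To finish up:

1. Save a few representative fields with the GFP, nuclear marker and brightfield channels, using settings that don't saturate the brightest nuclei.
2. Record the prep date, DNA amount, time after transfection and approximate efficiency, which gives you a benchmark for the next batch.
3. Aliquot the plasmid and store it at minus 20 °C.

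You can report that the new prep expresses in about sixty percent of cells with nuclear localization, and go ahead and use it.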